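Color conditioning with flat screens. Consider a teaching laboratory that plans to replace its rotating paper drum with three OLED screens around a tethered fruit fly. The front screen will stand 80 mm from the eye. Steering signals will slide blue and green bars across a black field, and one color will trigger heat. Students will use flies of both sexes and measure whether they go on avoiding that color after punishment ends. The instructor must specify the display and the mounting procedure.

A conditioning record is produced in two stages. While heat is available, the fly can stay cool by reacting to the heat itself. Once it is withdrawn, continued avoidance requires memory of the colors. A display can support the first stage and fail the second.

Bar height has just this effect. With backlit printed patterns on black, color memory is greatest about 20° above eye level and almost absent at eye level or 20° below. Position on the eye contributes to the difference, perhaps because some regions receive more attention during learning. Flies trained with low bars nevertheless avoid the heat, and spontaneous discrimination looks broadly alike across heights. An instructor who centers the bars in front of the fly could thus find every routine check satisfactory and still have no memory to demonstrate.

The angles above describe young females of one wild-type strain. A class using screens and both sexes should establish its setting as follows.

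First, measure from the fly's eye level. Straight ahead, an elevation θ lies at a height of d tan θ, where d is the distance to the screen. At 80 mm, a bar spanning +10° to +30° runs from about 14 to 46 mm above the eye. Render bars 40° wide and 20° high, centered at either 0° or +20°, and correct for perspective so that they keep these angles as they move.

Second, adjust each head to 0° pitch under a scaled eyepiece, with the holder oriented as it will be between the screens. A head tilted up by 20° impairs memory even for correctly drawn bars.

Third, train interleaved groups at the two heights. Compare them during the unheated test, using safe time minus punished time, divided by total time.

Fourth, if neither group remembers, examine −20° through +30° at 10° intervals, assigning different animals to each.

Finally, repeat the most promising setting with a new batch. The instructor should schedule this comparison before term and write the confirmed height, together with head leveling, into the class protocol.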